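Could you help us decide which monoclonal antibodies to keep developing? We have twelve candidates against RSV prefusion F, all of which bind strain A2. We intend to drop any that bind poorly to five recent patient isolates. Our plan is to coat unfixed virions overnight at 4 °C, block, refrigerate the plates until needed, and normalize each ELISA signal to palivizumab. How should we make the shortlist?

Coating in the cold and normalizing to palivizumab is customary, but it could make you discard good antibodies. Many RSV clinical isolates are less stable at 4 °C than at 20 °C. In a sensitive isolate, a day of refrigeration can erase half or so of the prefusion signal while total F holds steady. Palivizumab binds both conformations, so normalizing to it leaves the damage uncorrected, and a handling loss looks like poor breadth.

Build the shortlist in this order.

1. Make a controlled 20 °C your default for holding and coating. Try one to two hours in PBS, block, and run the assay at once, because prefusion F also decays at that temperature. Drop the refrigerated storage after blocking, and do not assume ice is harmless.
2. Check each isolate separately at 4 °C and 20 °C, sampling at the start, at 12 and 24 hours, and at your working duration. Include cold purification in the exposure time. Losses can appear late, so test the whole hold.
3. Use at least triplicate wells for AM22, which reports prefusion F, and for palivizumab. Call the background-subtracted signals P and T. Divide P/(P + T) by its starting value to obtain relative retention.
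4. Select the best-retaining condition that gives adequate T. Refrigeration is fine for an isolate that passes. Where neither overnight option stays close to baseline, coat on the assay day.
5. Titrate the twelve candidates with both control antibodies on every plate. Count weak binding against a candidate only when the controls show that prefusion F was preserved. If AM22 and several candidates fall together while palivizumab holds, repeat with fresh antigen before eliminating any.

Evidence for the conformational loss is limited and comes from suspended virus. Treat my buffer and timing as suggestions for your own plates to confirm.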